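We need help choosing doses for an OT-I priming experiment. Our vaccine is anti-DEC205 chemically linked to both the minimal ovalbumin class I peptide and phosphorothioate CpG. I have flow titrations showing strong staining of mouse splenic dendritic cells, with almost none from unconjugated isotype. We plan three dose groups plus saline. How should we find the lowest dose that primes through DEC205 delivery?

The usual plan is to pick doses from the binding curve and compare with saline, but that credits DEC205 with whatever the cargo delivers. Both your peptide and your CpG can bind dendritic cells independently, so an irrelevant antibody carrying them might prime as well or better.

Settle this before dosing animals. Make an isotype with comparable amounts of both cargoes, and stain CD8α+ and CD8α− cells below saturation, starting near 30 nM. Give competitors a 15-minute head start, alone and in combination: 100 µg/ml unlabelled anti-DEC205, 15 µM unbiotinylated peptide and 5 µM non-stimulatory phosphorothioate oligonucleotide. Express each drop in median fluorescence as a share of unblocked signal above background. Peptide competition may show only once the CpG route is blocked.

If the peptide contributes, switch to genetically fused ovalbumin, or failing that a longer peptide, and retest after adding CpG. Then measure uptake and priming against the matched isotype at every dose, choosing the lowest with a reproducible priming advantage. The supporting evidence is sparse, and staining cannot substitute for that comparison.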